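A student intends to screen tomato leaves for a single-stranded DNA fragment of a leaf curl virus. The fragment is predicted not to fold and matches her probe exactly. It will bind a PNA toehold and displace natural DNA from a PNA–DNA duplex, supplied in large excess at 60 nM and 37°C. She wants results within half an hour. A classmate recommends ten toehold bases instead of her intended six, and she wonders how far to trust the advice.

**1. What would she risk by keeping six bases?**

She could score infected leaves as weak or negative while the reaction is still running. All-DNA displacement at room temperature reaches full speed near six bases. DNA invading a PNA–DNA duplex at 37°C keeps getting faster through ten, and even there the rate constant only nears 10⁵ M⁻¹s⁻¹.

**2. Does ten guarantee a half-hour test?**

No. The trend holds in one family of unstructured sequences, and her viral fragment might be faster or slower. Reaching 90% takes 2.3/(kC), with k the rate constant and C the duplex concentration. Assuming 3 × 10⁴ to 10⁵ M⁻¹s⁻¹ gives roughly 6 to 21 minutes, so her goal is plausible.

**3. How should she settle the design?**

She should compare six, eight and ten paired toehold bases in her assay buffer, with a fragment-free control, watching for an hour or more until all signals flatten. She should choose ten unless a shorter toehold is equally quick or quicker, and read leaf samples no earlier than the measured time to 90%.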